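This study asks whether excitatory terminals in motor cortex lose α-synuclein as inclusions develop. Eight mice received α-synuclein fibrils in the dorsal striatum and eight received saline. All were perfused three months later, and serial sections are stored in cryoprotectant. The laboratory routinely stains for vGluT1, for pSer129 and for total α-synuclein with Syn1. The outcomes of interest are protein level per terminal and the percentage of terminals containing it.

**Rationale.** Depletion will be claimed only if antibodies to two distant epitopes both show a decline. Syn1 alone is insufficient because aggregation may obscure residues 91–99 and imitate loss.

**Staining.** Every mouse will contribute adjacent series for vGluT1 with Syn1, vGluT1 with Syn9027 (residues 130–140), and pSer129 to verify pathology. Specificity will be checked on knockout sections where available.

**Measurement.** Masks drawn solely from vGluT1 will provide terminal density and background-subtracted intensity. Each antibody's negative control will define its threshold for both groups. The mouse will be the unit of analysis.

**Outcomes.** The primary outcome is 100 × (1 − seeded mean intensity / saline mean intensity), reported separately by antibody. Positive fraction is secondary because it can diverge sharply between antibodies even when intensity losses agree. We will check that saline fractions match and repeat the counts across several thresholds.

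**Interpretation.** Additional loss confined to one antibody will be reported as possible masking, although affinity, thresholds or C-terminal truncation could contribute. Those terminals will not be classified as empty.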